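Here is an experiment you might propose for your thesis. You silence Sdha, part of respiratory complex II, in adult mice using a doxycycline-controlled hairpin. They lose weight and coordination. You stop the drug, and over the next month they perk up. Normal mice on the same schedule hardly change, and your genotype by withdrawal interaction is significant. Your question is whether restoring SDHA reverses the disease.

You can't tell yet. Doxycycline slows mitochondrial protein synthesis, and if only weakened mitochondria struggle with that, stopping it produces your interaction even with no SDHA returning. So hold the dose steady and randomly assign sick mice to empty AAV or AAV expressing a recoded, hairpin-proof Sdha at about normal levels. That contrast tests the protein, with withdrawal kept for comparison. Not every lab sees this extra sensitivity, so find out whether it applies by dosing mice whose SDHA was lowered some other way.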